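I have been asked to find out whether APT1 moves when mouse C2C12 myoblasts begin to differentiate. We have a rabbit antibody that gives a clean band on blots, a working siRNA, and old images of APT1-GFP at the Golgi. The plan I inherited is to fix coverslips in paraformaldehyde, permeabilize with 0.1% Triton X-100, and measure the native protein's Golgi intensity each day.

Before starting, I need to change the permeabilization. Triton can leave endogenous APT1 invisible, probably because its epitope stays masked. In human cells, denaturing antigen retrieval reveals a mainly mitochondrial signal. Our Golgi pattern is probably driven by GFP, so I should not optimize toward it.

I will fix in 3% paraformaldehyde for 20 minutes at 37°C and quench in 50 mM ammonium chloride for 10 minutes, with three PBS washes after each. The essential change is 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, presumably at room temperature, followed by 5 minutes submerged at 95°C. After cooling and at least three PBS washes, I will block overnight in 0.5% BSA and apply each antibody for 30 minutes, washing after both.

Results elsewhere are mixed, and mouse cells may differ. I will therefore run retrieval beside 5 minutes of Triton, include siRNA-treated cells in both, and keep whichever gives a signal lost on knockdown. I also need to check that the cells stay attached and that TOM20 and GM130 still stain.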